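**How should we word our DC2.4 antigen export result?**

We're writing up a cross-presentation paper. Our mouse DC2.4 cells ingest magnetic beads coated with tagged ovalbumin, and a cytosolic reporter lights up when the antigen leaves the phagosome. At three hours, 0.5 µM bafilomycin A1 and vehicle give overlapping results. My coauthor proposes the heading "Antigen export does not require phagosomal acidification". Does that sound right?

**Top answer**

People commonly add bafilomycin, see no change and dismiss pH, but that skips showing that acidification stopped. In dendritic cells, your dose can leave a little acidity and permit export that a weak base would block. I would use "Export does not appear to require strong acidification".

To earn the broader heading, follow matched pHrodo-ovalbumin beads across the three hours, including untreated cells. Exclude outside beads by antibody staining on ice and promptly analyse live cells. Work out (bafilomycin − starting signal)/(vehicle − starting signal). Anything convincingly positive indicates leftover acidification, though pH itself takes ionophore calibration.

Then rerun export with a third arm containing, throughout, just enough ammonium chloride to level that curve. Check that your reporter functions in it. Also dilute the tagged antigen at constant protein, gating on single-bead cells, to see what decrease you can resolve.

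Your coauthor is right, within that resolution, if export survives both confirmed neutralisations. If only ammonium chloride blocks it, mild acidity is a candidate, alongside swelling and trafficking effects. Groups get differing results here, so try it in your cells.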